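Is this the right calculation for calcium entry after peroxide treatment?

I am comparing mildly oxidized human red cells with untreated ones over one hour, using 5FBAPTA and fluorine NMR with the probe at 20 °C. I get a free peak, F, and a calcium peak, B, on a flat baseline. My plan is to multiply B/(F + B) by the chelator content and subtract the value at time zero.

That will probably underestimate entry. Your flat baseline can conceal a third signal, attributed to the calcium complex sticking to protein and carrying something like a third of the chelated calcium. Rinse the cells in calcium-free saline, lyse by freezing and thawing, and run relaxed spectra at 37 °C. Fit the wide peak near 7.3 ppm as P, then substitute (B + P)/(F + B + P) for your ratio. Evidence for its size is limited, so run one lysate at both temperatures to see what you were losing.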